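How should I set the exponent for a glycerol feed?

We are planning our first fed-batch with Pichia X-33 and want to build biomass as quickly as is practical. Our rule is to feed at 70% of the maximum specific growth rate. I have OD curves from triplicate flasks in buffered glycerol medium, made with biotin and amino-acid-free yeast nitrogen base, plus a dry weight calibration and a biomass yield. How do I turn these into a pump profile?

Best answer: Remeasure the maximum with histidine before programming the pump. X-33 is sold as wild type, but its His4 carries a C557G defect, so your curves may show how fast it makes histidine. Taking 70% of that rate could lengthen the run needlessly.

Put 40 mg/L filter-sterilized L-histidine in both the seed and test flasks, with about 5 g/L glycerol. Run replicates at zero and 80 mg/L too. Read OD hourly and fit ln(OD) against time over the exponential phase. Use the supplemented slope once doubling the dose brings no further gain.

Then set µset = 0.7 × µmax. Neglecting maintenance, the feed in L/h is

F(t) = µset × X0 × V0 × exp(µset × t)/(Y × Sf).

Here X0 and V0 are biomass concentration and volume at feed start, Y is yield, and Sf is the feed's glycerol concentration.

The reactor needs histidine as well, or the feed may outrun the cells. Budget roughly 10–15 mg per gram of dry biomass, meaning 1–1.5 g for 100 g of cells. That is a general yeast estimate, so check that glycerol does not accumulate.

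Record the rate as that of supplemented X-33. It has over 70 other mutations from GS115, and a wild-type benchmark would call for Y-11430 (CBS7435).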